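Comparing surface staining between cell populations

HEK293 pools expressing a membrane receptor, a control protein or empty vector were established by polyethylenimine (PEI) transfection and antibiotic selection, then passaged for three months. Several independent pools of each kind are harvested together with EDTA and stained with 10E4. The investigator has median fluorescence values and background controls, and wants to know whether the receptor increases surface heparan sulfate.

The ordinary comparison is appropriate. Subtract background, divide the receptor signal by the empty-vector signal, and report a confidence interval across independent pools. Treat the control protein likewise.

Shortly after transfection, PEI can deplete surface heparan sulfate, so a protein that opposes the loss can seem to raise it. Such experiments need untreated cells and a second, nondepleting reagent. These pools, however, last encountered PEI three months ago and have long since renewed their surfaces. No second reagent is needed, and a reproducible rise over both controls supports increased resting heparan sulfate.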